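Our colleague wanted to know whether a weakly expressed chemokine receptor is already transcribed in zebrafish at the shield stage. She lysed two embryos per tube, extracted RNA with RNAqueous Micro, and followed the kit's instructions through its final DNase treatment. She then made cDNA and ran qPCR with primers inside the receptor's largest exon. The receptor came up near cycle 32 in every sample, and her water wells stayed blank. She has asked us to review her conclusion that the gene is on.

Those primers also amplify genomic DNA, which RNAqueous Micro's bundled DNase can leave behind, sometimes even after a second digest. Water wells cannot reveal it. She should switch to RNeasy Plus Micro, whose gDNA Eliminator column alone usually leaves only traces at this input. That ranking rests on limited evidence, so she should run 2 ng of RNA without reverse transcription, targeting an ordinary gene and a multicopy repeat, which catches residue the gene misses. A faint repeat signal alone makes further digestion optional. If the gene amplifies too, she should add heat-labile DNase and retest.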